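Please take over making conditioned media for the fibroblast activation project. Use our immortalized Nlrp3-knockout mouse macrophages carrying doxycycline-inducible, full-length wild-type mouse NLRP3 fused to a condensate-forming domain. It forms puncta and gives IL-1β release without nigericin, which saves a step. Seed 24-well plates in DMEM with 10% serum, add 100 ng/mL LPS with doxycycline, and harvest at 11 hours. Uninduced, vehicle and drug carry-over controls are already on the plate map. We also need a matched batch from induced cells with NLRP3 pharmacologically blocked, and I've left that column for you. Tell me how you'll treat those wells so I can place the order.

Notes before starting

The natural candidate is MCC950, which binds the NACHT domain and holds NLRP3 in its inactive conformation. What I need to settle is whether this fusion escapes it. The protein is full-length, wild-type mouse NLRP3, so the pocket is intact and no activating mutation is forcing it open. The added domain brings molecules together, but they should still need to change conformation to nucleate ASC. Yet they signal without nigericin, so clustering itself may be pushing them out of the very state that MCC950 stabilises. I therefore can't assume its usual potency carries over.

How much is lost can't be reasoned out, and has been measured only in experiments on a small number of mouse fusions. Condensate-forming NLRP3 tends to be essentially unaffected by up to 10 µM MCC950, even with the drug present before expression. It generally remains sensitive to CY-09, which is thought to act at the NACHT ATP site, so the protein can still be blocked.

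Given that risk, CY-09 is the one to order. I'll add it 30 minutes before LPS and doxycycline, match the vehicle, and leave it until the 11-hour harvest. A small trial at 1.5, 3 and 6 µM, reading IL-1β and viability, will set the dose for the column.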